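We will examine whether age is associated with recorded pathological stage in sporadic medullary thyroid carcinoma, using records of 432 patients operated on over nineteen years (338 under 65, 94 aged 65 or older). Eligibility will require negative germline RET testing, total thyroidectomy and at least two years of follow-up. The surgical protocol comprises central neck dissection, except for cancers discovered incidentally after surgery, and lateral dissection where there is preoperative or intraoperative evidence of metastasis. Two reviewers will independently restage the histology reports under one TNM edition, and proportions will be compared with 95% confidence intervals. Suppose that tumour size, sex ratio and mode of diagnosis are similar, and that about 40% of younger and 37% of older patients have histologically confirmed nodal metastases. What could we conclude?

The percentages correspond to about 135 of 338 younger and 35 of 94 older patients. The three-point difference has a standard error near 5.6 points, giving a 95% interval of roughly 8 points lower to 14 points higher in the younger group.

One concern is that nodes must be removed to be counted, so incidental cancers without dissection can conceal metastases. However, mode of diagnosis is similar and the protocol is shared. Even if an extra tenth of older patients went undissected and a fifth of those had positive nodes, the shift would be only about two points. The stated outcome is also recorded stage.

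The follow-up requirement could remove older patients who died early with advanced disease. If ten were excluded, eight of them node-positive, the older proportion would rise to about 41%, before restoring any younger exclusions. Medullary carcinoma usually progresses slowly enough that much larger losses are unlikely, so this would leave the reading unchanged.

The supported conclusion is that, among these eligible surgical patients, there is no evident association between age group and histologically confirmed nodal metastasis. A large difference is unlikely, although one of around ten points remains possible. Extending this to overall stage requires the restaged T, N1a versus N1b, and M categories to be compared too.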